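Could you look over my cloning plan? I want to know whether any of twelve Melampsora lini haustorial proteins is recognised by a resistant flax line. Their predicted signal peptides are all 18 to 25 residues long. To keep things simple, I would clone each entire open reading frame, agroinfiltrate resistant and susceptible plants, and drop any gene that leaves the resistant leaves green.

Make two constructs per gene. In flax, a genuine rust effector can give no response at full length yet trigger cell death with its signal peptide removed, so your plan could discard the right gene. The reverse failure also occurs, which is why the entire reading frames should stay in.

For each predicted mature form, add an in-frame start codon, keep the stop codon and use the same 35S vector. Infiltrate all 24 constructs into both lines, score at 8–10 days, and advance a gene if either version causes necrosis only in resistant plants.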